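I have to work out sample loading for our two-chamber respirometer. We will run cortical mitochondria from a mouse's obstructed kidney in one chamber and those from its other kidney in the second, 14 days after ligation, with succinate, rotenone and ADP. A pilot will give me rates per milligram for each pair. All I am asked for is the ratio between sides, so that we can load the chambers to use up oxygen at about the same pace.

A rushed write-up might label this ratio "percent of normal respiration," and that would be wrong. At day 14 in male BALB/c mice, cortical mitochondria isolated from the unobstructed kidney have only about half the sham rate under these assay conditions. Anyone estimating the damage from obstruction needs time-matched shams, with a separate check for each endpoint, because comparing sides conceals a shared loss.

Does that affect my job? I only need to know how fast one preparation consumes oxygen relative to the preparation next to it. Those two kidneys are exactly the things I want to compare. If the unobstructed side is slow, for whatever reason, its slow rate is the one I have to match. A sham value would never enter the calculation.

I'll go ahead with the paired pilot and no additional animals. For each mouse, I'll divide the contralateral rate per milligram by the obstructed rate per milligram. I'll then use the typical ratio to scale the protein in the obstructed chamber and record it as a loading factor.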